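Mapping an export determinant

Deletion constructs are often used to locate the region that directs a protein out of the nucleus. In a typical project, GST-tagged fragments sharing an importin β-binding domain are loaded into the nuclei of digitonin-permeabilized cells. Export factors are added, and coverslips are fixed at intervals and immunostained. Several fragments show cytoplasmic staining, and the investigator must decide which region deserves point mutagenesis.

Include 0.01% Triton X-100 in both the loading and export mixes before assigning any region. In detergent-free buffer, fragments can adhere to cytoplasmic remnants and resist washing, so a sticky fragment resembles an exported one. Trace Triton can suppress this adhesion without opening nuclei to antibodies. BSA is a slightly less effective alternative at 1% (10 mg/mL), and the customary 1 mg/mL may be insufficient.

Load for an hour at room temperature and wash without fixing. Add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton. At each time point, divide nuclear cargo intensity by DNA stain intensity in at least 30 cells. Pursue fragments that leave with export factors but remain without them.

The benefit has not been quantified and may vary with cargo and cell type, so image unblocked, BSA and Triton samples identically. After the complete incubation, apply PARP antibody without the usual permeabilization step. Nuclei should stay dark, while controls given 0.25% Triton should stain. Also test a fragment-sized dextran. If nuclei leak, lower the detergent or use BSA.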